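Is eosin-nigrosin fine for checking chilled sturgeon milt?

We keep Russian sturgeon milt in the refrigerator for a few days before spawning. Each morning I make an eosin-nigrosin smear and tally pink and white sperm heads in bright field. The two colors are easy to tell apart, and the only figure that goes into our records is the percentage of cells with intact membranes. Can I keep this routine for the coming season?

Yes, keep it. Stain choice becomes a problem in Russian sturgeon when you want sperm size or shape, because plain eosin and Diff-Quik can enlarge the heads without showing the tails clearly. Spermac is the better choice for that job.

You record only whether each cell excludes dye, so there is no dimension for swelling to bias, and eosin-nigrosin remains suitable. Hold your staining time constant, count white heads as intact and pink ones as damaged, and report 100 times the white count divided by the total count.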